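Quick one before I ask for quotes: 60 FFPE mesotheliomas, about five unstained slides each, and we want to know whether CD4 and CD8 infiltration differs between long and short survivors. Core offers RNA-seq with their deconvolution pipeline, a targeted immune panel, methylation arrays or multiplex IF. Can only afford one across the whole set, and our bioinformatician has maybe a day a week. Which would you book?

Book the multiplex IF. It counts CD4 and CD8 T cells directly, needs only one or two slides per case, and asks least of your bioinformatician. RNA or methylation could consume all five slides and still give an indirect split.

Ask for CD3, CD4, CD8, pan-cytokeratin and DAPI, adding FOXP3 and CD68 if they are on an already validated panel. Require CD3 positivity for CD4 T cells, because macrophages also express CD4. Use one slide for H&E and have a pathologist outline the tumor, since sarcomatoid areas can stain weakly for keratin.

Make sure the quote includes scanning, segmentation, phenotyping and per-case counts. Request whole-section analysis, or at least five to ten systematically sampled fields, reported as cells per square millimeter in tumor and stroma. Pilot three or four cases with a tonsil control, particularly if the slides were cut months ago, as stored sections lose antigenicity. Mix survival groups across staining runs and score blind.

Account for histological subtype in the comparison, since it tracks both survival and infiltration. With 30 per group, you can expect to detect only fairly large differences, around 0.75 standard deviations.

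If autofluorescence spoils the pilot, use chromogenic CD3, CD4 and CD8 on the spare slides. I'd choose the targeted panel only if immune pathways mattered more than cell counts.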